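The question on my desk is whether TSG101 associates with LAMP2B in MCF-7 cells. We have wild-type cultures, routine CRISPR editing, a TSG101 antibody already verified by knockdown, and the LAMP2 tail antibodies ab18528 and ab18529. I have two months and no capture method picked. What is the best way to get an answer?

Anyone would ask whether the TSG101 band can be trusted, but the knockdown has dealt with that. The bait's identity is shakier, because only a short stretch distinguishes it from its relatives. A reagent that discriminates imperfectly over such a stretch delivers several proteins' companions under one name.

My unwanted relative would be LAMP2A. It associates with CD63 and Alix, and although neither isoform appears to bring down TSG101 in another cell line, any band I did see in MCF-7 cells could be awarded to the wrong one.

The catalogue calls ab18529 LAMP2B-specific, yet it can precipitate substantial LAMP2A, probably through cross-recognition. With evidence from just one cell line, I need to look for myself. I'll run both tail antibodies and IgG on equal lysate portions, then probe the ab18529 eluate for LAMP2A with ab18528. Meanwhile I'll start separate exon 9A and exon 9B knockouts, and repeat the pulldown in each, checking the inputs. TSG101 counts as LAMP2B's partner only if it comes down without LAMP2A and fails to without LAMP2B.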